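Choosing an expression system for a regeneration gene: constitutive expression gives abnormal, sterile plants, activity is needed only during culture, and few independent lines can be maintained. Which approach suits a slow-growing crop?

I'd use a chemically inducible system, with estradiol-inducible XVE as the first choice. The gene is active on supplemented medium and largely silent after withdrawal, and each line provides its own dose series, which matters when you can keep only a few.

Start with 5 µM beta-estradiol, testing 0, 0.1, 1, 5 and 10 µM with matched DMSO if material allows. Include identically treated wild type, even at zero, because leaky expression alone can sometimes improve regeneration and make induction look ineffective. Add the estradiol to cooled medium, subculture every one to two weeks, and withdraw it once shoots or embryos form. Screen events early by RT-qPCR and keep three to five with low background and strong induction, since leakiness could otherwise surface as sterility years later.

The alternatives suit particular needs:

1. A dexamethasone-activated GR fusion, induced at about 10 µM, works well for transcription factors. Dexamethasone control is also preferable in legumes, whose phytoestrogens can activate XVE.
2. Inducible Cre/lox excision is best when the finished plant must lack the gene and crossing it out would take too long. Check regenerants for incomplete excision.
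3. Transient delivery on a separate T-DNA suits cases where a brief pulse is enough, although you must screen out integrations.

Before committing to stable lines, test an inducible reporter in your crop's callus to check uptake and leakiness within weeks.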